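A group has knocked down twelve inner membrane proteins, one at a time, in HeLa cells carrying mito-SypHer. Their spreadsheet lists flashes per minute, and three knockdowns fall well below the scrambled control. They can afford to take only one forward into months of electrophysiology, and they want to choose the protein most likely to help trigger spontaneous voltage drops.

Reimage the candidates with TMRM and SypHer together, and identify events from TMRM alone. The reason follows from how a flash is made. A mitochondrion first depolarizes, and its matrix may then alkalinize. If depolarizations occur at rate D and a fraction C produce that response, the spreadsheet contains F = D × C. A tenfold fall in either factor gives the same F, but only D concerns triggering.

To obtain D, load 4 nM TMRM and acquire both channels at least once per second at 37°C. Count sudden, reversible losses beyond baseline noise, taking each synchronous region once, and divide by the minutes recorded. To obtain C, divide the number of drops with a local SypHer rise, starting within about one frame, by all drops in that cell.

Pursue a knockdown that lowers D, and confirm it by re-expression. One that lowers only C points to the pH response. Because evidence across laboratories is mixed, first verify that untreated controls give C near 0.9 or higher and that both probes are readable in every line.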